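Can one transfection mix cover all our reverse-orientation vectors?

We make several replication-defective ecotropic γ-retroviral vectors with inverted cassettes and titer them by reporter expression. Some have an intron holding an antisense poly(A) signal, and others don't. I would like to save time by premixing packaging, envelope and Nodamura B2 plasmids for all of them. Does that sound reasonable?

Use two mixes, and leave B2 out for the intron-bearing vectors. Their insert already prevents the double-stranded RNA that makes B2 useful, and adding it anyway can lower titer. Save it for the others.

The evidence is slim, so confirm this with three or more paired preps, substituting empty plasmid for B2.

If titers stay low without it, suspect competing splice sites flanking the packaging signal. With VSV-G, where the B2 penalty is unconfirmed, also suspect spliced progeny transducing your producers and bringing the double-stranded RNA back.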